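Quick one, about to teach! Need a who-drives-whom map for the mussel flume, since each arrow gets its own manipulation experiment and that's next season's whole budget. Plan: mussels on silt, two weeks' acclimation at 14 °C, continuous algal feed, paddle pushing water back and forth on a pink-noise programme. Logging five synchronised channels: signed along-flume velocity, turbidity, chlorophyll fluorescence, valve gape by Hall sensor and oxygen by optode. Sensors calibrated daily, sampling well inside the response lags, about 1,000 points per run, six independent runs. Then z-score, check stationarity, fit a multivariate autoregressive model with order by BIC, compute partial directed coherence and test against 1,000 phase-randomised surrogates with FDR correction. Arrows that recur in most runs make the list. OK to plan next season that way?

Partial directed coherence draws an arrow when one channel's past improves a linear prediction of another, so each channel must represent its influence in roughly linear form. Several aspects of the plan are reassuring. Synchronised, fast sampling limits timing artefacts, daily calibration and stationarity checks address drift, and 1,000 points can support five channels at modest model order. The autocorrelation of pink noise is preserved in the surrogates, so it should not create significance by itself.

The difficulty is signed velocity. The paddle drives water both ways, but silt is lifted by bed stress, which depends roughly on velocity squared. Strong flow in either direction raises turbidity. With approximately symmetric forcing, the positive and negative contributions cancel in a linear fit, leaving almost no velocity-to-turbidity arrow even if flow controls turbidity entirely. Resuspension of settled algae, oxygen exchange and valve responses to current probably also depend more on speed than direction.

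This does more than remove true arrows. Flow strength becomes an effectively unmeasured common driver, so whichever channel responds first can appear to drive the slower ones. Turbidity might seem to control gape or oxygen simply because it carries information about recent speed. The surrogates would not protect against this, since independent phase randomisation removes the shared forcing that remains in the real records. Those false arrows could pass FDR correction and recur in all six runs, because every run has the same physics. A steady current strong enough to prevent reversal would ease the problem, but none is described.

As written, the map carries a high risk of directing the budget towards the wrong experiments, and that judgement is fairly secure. Can any part of the linear map be trusted unchecked? Linearity seems a safe assumption because small responses are usually nearly linear, and a poor fit sounds as though it would only lose arrows. Here flow reaches every channel, so false links could appear anywhere. Squaring velocity could still leave erosion thresholds and valve closure misrepresented. Evidence on how badly networks suffer is mixed, so this system needs checking.

Before committing the budget, analyse the same six runs with partial mutual information on mixed embedding (PMIME), which detects nonlinear influence while conditioning on other channels, using lags that cover the slowest response. Then test both methods on known five-channel networks with linear, quadratic and band-limited couplings, using about 100 simulations of 1,000 points with matching spectra. Fund recurring arrows from a method that recovers true links and keeps false ones near the significance level. If neither does, the map is unresolved.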